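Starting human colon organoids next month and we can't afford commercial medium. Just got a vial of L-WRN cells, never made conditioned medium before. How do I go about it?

Follow the Miyoshi and Stappenbeck method (Nature Protocols, 2013), and start now, as making and testing a batch takes about three weeks. Thaw into high-glucose DMEM with 10% FBS, then select from the next day with 500 µg/mL each of G418 and hygromycin. Freeze plenty of early vials and test for mycoplasma.

Expand into T150 flasks without selection drugs, since carryover harms organoids, and grow for three or four days until overconfluent. Rinse, then add 25 mL per flask of Advanced DMEM/F12 with 20% FBS, glutamine and penicillin/streptomycin. Keep the serum, because it carries the Wnt.

Collect and replace the medium every 24 hours for four days. Spin each harvest at 2,000 × g for five minutes and hold at 4 °C, then pool, filter and freeze aliquots at −80 °C. Use thawed aliquots within two weeks.

For human colon, dilute to 50% with Advanced DMEM/F12 and add 50 ng/mL EGF, 500 nM A83-01 and 10 µM SB202190, usually with B27 and 1 mM N-acetylcysteine. Include 10 µM Y-27632 for two or three days after plating or passaging.

Before risking patient tissue, test the batch by TOPflash or on established organoids for two passages, ideally beside borrowed medium that works. If it is weak, try another FBS lot and an earlier vial of cells.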